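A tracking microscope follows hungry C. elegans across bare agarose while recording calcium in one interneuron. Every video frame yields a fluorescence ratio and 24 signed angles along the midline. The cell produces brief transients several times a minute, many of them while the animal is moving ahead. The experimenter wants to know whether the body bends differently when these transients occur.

A crawling worm superimposes turns on a travelling wave, so its angle vector is θ = u + r, undulation plus remainder.

A sinusoidal wave of fixed wavelength is, at any phase, a weighted sum of two shapes. Because undulation dominates posture, the first two principal components of pooled wild-type travel and turning, the eigenworms e₁ and e₂, approximate those shapes. Hence:

u = (θ·e₁)e₁ + (θ·e₂)e₂, and r = θ − u.

Their amplitudes are U = Σ|uᵢ| and T = Σ|rᵢ|. Verify that u travels along the body and that T grows with path curvature.

Total bending, Σ|uᵢ + rᵢ|, generally differs from U + T but draws on both. Since worms tend to undulate less when turning more, it can stay level through a real shift. Signed averages and phase tests can also miss changes lacking a consistent side or phase.

It follows that U and T must be averaged separately around calcium peaks, initially comparing windows of one to two seconds. Use only forward movement, because reversals and pauses carry their own signals. Test across animals against time-shifted traces, since the argument shows only that cancellation is possible.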